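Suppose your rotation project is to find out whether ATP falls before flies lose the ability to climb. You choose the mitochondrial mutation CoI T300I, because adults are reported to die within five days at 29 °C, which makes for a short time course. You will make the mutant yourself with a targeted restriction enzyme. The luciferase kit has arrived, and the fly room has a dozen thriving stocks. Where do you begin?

Begin by finding mothers whose mtDNA matches the original mutant's. Sequence the coding region of your candidates, drivers included, and insist on homoplasmic leucine at CoIII position 109. Why look at a different gene? Because most stocks have proline there, and with proline, T300I flies climb, make ATP and survive almost normally. Grab any thriving bottle and you will probably get the right mutation and a flat time course. So carry the matched genome through females, add transgenes through males, and confirm both sites before you predict any decline.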